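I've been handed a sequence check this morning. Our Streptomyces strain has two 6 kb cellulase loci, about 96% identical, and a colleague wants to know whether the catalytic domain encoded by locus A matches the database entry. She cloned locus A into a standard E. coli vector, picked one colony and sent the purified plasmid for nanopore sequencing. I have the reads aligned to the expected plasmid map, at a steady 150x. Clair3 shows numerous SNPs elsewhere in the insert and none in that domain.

Most people would start by confirming coverage over the domain and then read the empty stretch of the variant file as a match. Is there any reason for me to do more?

The two similar loci give me a moment's pause. When long, variant-dense copies are sequenced together, reads from one can align to the other. The resulting blend of bases can hide a real SNP from Clair3 even though depth looks healthy.

But what went onto the flow cell was a plasmid from one colony, carrying locus A alone. Locus B contributed no reads, and it isn't in the plasmid map to draw any away. Nothing can be exchanged, and closely spaced SNPs alone rarely trouble Clair3. Sorting reads by their flanks or adding another caller would answer a question this sample doesn't raise.

So I'll handle it as a routine clone check. Coverage is steady across the domain, and I'll tell her that it matches the database entry in this clone. I'll attach the SNPs found in the rest of the insert.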